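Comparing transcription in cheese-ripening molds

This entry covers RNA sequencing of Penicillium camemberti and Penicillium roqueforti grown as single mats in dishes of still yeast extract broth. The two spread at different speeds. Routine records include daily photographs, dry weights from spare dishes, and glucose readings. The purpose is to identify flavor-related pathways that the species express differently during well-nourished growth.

A mold can go on gaining mass after it has exhausted the free amino acids in its broth, even with sugar and open surface to spare. Harvests are therefore set by amino acid measurements.

1. Use one broth batch at one depth, since both determine the supply. Freeze some uninoculated as a reference.
2. Pilot each mold from 10% to 80% coverage. Start small, because half the supply can disappear by 20%. That guide comes from oomycetes and needs checking here.
3. Filter the broth and precipitate protein so that only free amino acids are assayed. Divide the spent concentration by the reference concentration.
4. Schedule each harvest for when about half or more remains, pooling mats if tissue is short. If another nutrient runs out sooner, track that instead.
5. Assay every harvested dish, because inoculum vigor shifts the timing. Sequence only those within a preset window. A reasonable but untested choice is 40–70% remaining.
6. Report residual concentrations and confirm that they match, since unequal nutrition can masquerade as a species difference.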